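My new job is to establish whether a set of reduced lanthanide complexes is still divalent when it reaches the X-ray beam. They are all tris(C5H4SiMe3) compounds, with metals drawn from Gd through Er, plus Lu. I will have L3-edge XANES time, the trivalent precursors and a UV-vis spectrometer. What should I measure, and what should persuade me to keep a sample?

It is tempting to look for a 7–8 eV drop in the white line, but that belongs to an electron entering 4f. Mine enter 5d and affect the 2p core much less. I should expect 1 eV or less, or around 2 eV for Lu, so a perfectly good sample will look nearly trivalent.

The more telling feature is a shoulder 2–3 eV below the Ln(III) white line, which disappears on reduction. Its loss may reflect a 2p→5d transition shifting beneath the main peak when 5d gains an electron. To see it go, I need a closely matched comparison.

For each metal I will mount the sample, its precursor and a 1:1 blend, all referred to one foil. I need vacuum, an unfocused beam and 8–100 K at the same time, or I risk oxidizing the compound while measuring it.

Next I will take second derivatives, holding the grid and smoothing fixed so that my processing cannot erase the feature from just one trace. The precursor should show an extra minimum, near 8073 eV in the case of Ho. I expect it to be fainter in the blend and missing from a good sample.

Even then, some Ln(III) could be hiding there, so I want two more checks. Both work for Ho, and I will try them on the rest. I will run UV-vis beforehand and again on scanned material protected from air. That tells me only roughly how much survives, as I will lose solid in transfers, the diluent will scatter and insoluble products will not register.

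Afterwards I will let air into a measured portion and rescan, looking for the white line to rise to the trivalent position, about 0.5 eV for Ho. The product need not be my precursor, so I will treat the minimum as a rough sign of air damage only if it turns up here.

I will keep as predominantly divalent every sample that lacks the minimum and passes both checks.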